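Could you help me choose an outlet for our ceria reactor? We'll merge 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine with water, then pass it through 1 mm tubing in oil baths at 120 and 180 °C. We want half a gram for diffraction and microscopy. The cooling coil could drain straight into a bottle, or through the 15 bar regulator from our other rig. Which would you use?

Your choice decides whether one of the fluids can change phase. It is natural to design that out, but a liquid turning to vapour expands enormously, and in a channel where solids form, that motion may be what stops them lodging.

At 15 bar your water would stay liquid in both baths. The segments would probably look tidier, but you could be giving up whatever keeps the ceria moving, and this reaction mixture clogs hot tubing on its own. Pressurized operation hasn't been characterized, so I can't say that it would fail.

Start with the bottle and allow the water to boil. That arrangement runs without clogging, probably because steam propels the still-liquid reaction droplets. Join precursor at 2 mL/min and water at 1.5 mL/min in an unheated T-fitting, and use 3 m of tubing per bath and 3 m for cooling. Vent the bottle, clamp the outlet in it and shield it in the hood. Half a gram of powder should take a little over half an hour.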